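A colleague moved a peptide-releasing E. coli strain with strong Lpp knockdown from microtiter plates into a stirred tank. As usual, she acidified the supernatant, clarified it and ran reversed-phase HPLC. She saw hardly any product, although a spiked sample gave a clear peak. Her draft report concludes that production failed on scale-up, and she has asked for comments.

The conclusion is premature. Such cultures shed outer membrane vesicles that probably keep peptide from being extracted by acid, so HPLC may overlook almost all of it. Neither a free spike nor success in plates tests this. She should heat untreated supernatant in SDS sample buffer and run a Coomassie-stained Tricine gel with purified standards. Within the linear range, micrograms in the intact band divided by microliters of original supernatant gives g/L. She should report that estimate, and trust HPLC only after it matches the gel on actual tank samples throughout the run.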